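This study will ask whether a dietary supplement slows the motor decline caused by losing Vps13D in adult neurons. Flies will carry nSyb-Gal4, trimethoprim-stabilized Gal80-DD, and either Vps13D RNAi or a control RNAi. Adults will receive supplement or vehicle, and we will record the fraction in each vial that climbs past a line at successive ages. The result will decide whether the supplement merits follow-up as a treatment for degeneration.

1. Fix the rearing conditions. Only flies kept on 1 mM trimethoprim at 18°C from egg laying until eclosion will enter the analysis. This is the most consequential choice in the plan. On the same food at 25°C, Gal4 remains substantially active, larval motoneurons develop mitophagy defects, and adults emerge as poor climbers. The supplement would then be tested against damage done before the first dose, and a failure would say little about adult degeneration. Subtracting a baseline cannot undo that damage. Good eclosion will not qualify a batch, since nearly all pupae eclose on the drug at 25°C anyway.

2. Document the cellular starting point. Before induction, we will compare the two genotypes for larval mitochondrial size and for Ref(2)p, an autophagy marker, in day-1 brains. We expect mild enlargement and excess Ref(2)p even with cool rearing. Climbing alone would overlook this residual leak.

3. Document the behavioral starting point. Each vial will be tested on day 1, before dosing. We expect the genotypes to climb alike. Any defect present before induction will be reported as developmental.

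4. Induce and allocate. The newly eclosed adults will go to 25°C on food without trimethoprim. Within each genotype and rearing batch, vials will be randomized to supplement or vehicle and scored blind twice weekly, with deaths recorded.

5. Estimate the effect. We will fit a binomial mixed model with genotype, treatment, age and their interactions, accounting for batch and repeated measures on each vial. The main contrast is the supplement's effect on the rate of decline in Vps13D RNAi flies. The three-way interaction will show whether that effect exceeds any benefit to controls.

6. Decide. We will advance the supplement if it slows decline after day 1 in Vps13D RNAi flies, and does so more than in controls, with both 95% confidence intervals excluding zero. Otherwise we will set it aside.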